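# Separating the edge rim from protrusion gradients in Flipper-TR images

In bottom-plane lifetime images, a peak at the cell outline does not by itself show protrusive tension. In cells on glass, Flipper-TR lifetime rises in a rim 1–2 µm wide. The rim appears at retracting edges in U2OS and RPE1 and survives actin arrest in micropatterned HeLa, so an edge-minus-centre measurement can wrongly credit it to protrusion. Protruding U2OS and RPE1 edges show a roughly linear inward decline over about 10 µm.

## Why it happens

Membrane next to glass has a shorter lifetime than upper membrane, by about 0.25 ns in HeLa. The rim probably arises because the optical slice at the outline includes higher-lifetime membrane curving upward, although a local change in packing or tension is also possible.

In micropatterned HeLa, blocking actin polymerization abolishes protrusions and flattens the longer gradients over non-adhesive areas. The long decline in migrating cells probably depends on polymerization too.

## What to do

1. Image at 10 min intervals to avoid phototoxic actin arrest. Classify edges moving faster than 0.2 µm/min as protruding or retracting.
2. Profile lifetime over at least 10 µm inward from both kinds of edge.
3. Add 1 µM latrunculin A for 30 min and repeat in cells that stay spread. A narrow peak that occurs at both edges and survives is not evidence of protrusive tension. A longer slope that disappears depends on actin.
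4. Fit slopes beyond the rim, taking its width from arrested cells or excluding the outer 2 µm. This also discards any real signal there.

For micropatterned cells, another control is to subtract the mean map of shape-matched cells treated for 30 min with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Keep the raw maps, as some rim can remain.

## How far it reaches

Long gradients are clearest in persistently migrating, adherent lines. They are absent in non-adherent, bleb-driven HeLa, so a flat profile does not rule out protrusion. Don't assume that subtraction carries over to freely migrating cells. The top-bottom difference appears on PDMS but not on polyacrylamide gels, so check first for a rim on gels. Reading lifetime as tension requires calibration, since lipid composition can reverse the relationship in model bilayers.

## When raw profiles are enough

Comparing equal-depth protruding and retracting sectors in the same cells detects their lifetime difference without subtraction. Membrane lying against the glass, well inward of the rim, needs no rim correction.

If retracting and arrested edges are flat, use the raw profile. If they show a rim, look for a protrusion-linked gradient beyond it.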